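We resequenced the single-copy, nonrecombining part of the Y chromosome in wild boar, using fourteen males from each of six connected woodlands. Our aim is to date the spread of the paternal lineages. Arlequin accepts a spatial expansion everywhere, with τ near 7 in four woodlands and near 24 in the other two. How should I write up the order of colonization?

Your τ values form two groups despite the woodlands being connected. Nonrecombining Y sequences, like mitochondria, can retain two nonzero peaks of pairwise differences. The model can track whichever dominates and still pass, so all six woodlands might share one history.

Before claiming any order, overlay each woodland's observed and fitted curves, then plot all males together. If both peaks recur within woodlands, compare spatial simulations of one and two expansions with your data. Date supported peaks separately and provisionally, and check autosomal markers, because secondary contact can look similar.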